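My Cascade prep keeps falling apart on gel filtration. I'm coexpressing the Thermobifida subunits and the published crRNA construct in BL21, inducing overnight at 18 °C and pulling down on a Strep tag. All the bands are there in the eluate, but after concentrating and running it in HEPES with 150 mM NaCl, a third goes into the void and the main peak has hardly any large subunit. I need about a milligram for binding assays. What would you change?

I'd purify the large subunit, Cse1 (Cas8e), separately and add it back. It is the most loosely bound part of type I-E Cascade and often comes off during gel filtration, so your main peak is probably good core complex. The void is more likely a separate problem, caused by concentrating or by host nucleic acid.

1. Run some unconcentrated eluate first. If the void shrinks, blame the concentrator. If it persists with a higher A260/A280 than the main peak, suspect nucleic acid and add a 500 mM NaCl wash on the Strep resin. Avoid RNase, which can damage the crRNA.
2. Start with about 4 liters, with the tag on a core subunit. Use 20 mM HEPES pH 7.5, 250 mM NaCl, 5% glycerol and 1 mM TCEP.
3. Concentrate only to 1 to 2 mg/mL, mixing between short spins, and make several injections.
4. Make tagged Cse1 on its own, using a cleavable SUMO or MBP fusion if solubility is poor.
5. Add a two- to threefold excess to the core in assay buffer, warm for 15 minutes at 37 °C and skip the second column.

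For titrations, hold Cse1 at a few hundred nanomolar so it stays bound as you dilute the core, and include a Cse1-only control. If binding looks weak, try 50 to 55 °C, since this complex forms R-loops better warm.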